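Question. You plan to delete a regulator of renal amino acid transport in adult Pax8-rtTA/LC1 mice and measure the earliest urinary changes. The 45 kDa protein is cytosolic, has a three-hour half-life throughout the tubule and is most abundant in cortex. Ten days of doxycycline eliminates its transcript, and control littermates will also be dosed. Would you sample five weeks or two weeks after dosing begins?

Model answer. Either design takes a disabled component as absent, which is risky if a remnant still works. A tethered binding motif, for instance, can inhibit despite a crippling mutation, probably through sheer proximity.

For a remnant to survive loss of its transcript, the protein must be stable. The transporter LAT4 is, and most remains in cortex at two weeks, masking the defect. It warrants five weeks, a booster, cortical immunoblots and a high-protein challenge.

This regulator halves every three hours. Days 10 to 14 span 32 half-lives, leaving effectively none, and further delay could miss the early changes. Sample at two weeks.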